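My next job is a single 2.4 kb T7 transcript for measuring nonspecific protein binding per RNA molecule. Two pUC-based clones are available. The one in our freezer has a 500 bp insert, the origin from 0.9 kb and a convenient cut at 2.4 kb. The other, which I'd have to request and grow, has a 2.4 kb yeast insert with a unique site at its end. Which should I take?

On paper the products are equally long, but the first is mostly vector. I'd be trusting DNA to be inert merely because its label says nothing about transcription, and enzymes can recognise signals that annotators miss.

Tracing the freezer clone from the promoter, I meet the origin with 1.5 kb still to go. A pUC origin can stop around half of the T7 polymerases crossing it. The cause is probably a terminator-like stretch, and I can't count on my orientation being spared. With many molecules only 0.9 to 1.5 kb long, I'd undercount the RNAs from their mass and report a binding figure for a mixture as though it described one species.

I'll request the yeast clone, where the insert supplies all the length and the origin goes untranscribed. I'll confirm that it has one T7 promoter and cut at the insert's end. Yeast DNA could hide a stop as well, so a small DNase-treated reaction goes on a denaturing gel before I scale up.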